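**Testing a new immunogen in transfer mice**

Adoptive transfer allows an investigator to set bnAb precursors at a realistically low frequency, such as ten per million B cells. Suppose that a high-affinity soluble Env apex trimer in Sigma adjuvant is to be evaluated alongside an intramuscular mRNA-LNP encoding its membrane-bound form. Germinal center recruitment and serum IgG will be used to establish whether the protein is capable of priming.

Injecting both formats into muscle invites a false negative. With PCT64 precursors at this frequency, ApexGT5 protein in Sigma adjuvant primes very poorly by that route, while the mRNA primes well. Delivered intraperitoneally, the same protein dose elicits durable splenic germinal centers and specific IgG, although the two protein regimens have not been run head to head. Loss of the intact apex in muscle and insufficient encounters between precursors and antigen in the nodes are both untested explanations.

To assess priming, dilute 10 μg of trimer in 100 μL of PBS and mix with an equal volume of Sigma adjuvant for at least 25 minutes. Inject the 200 μL intraperitoneally, then measure transferred cells in splenic germinal centers and epitope-specific IgG. Other trimers may respond differently to route, so include intramuscular protein and adjuvant-only controls.

The design should follow the question. Rank trimers, or isolate the effect of adjuvant or anchoring, using one working route and tissue. Select intramuscular formulations in muscle. To learn whether a protein can prime at all, inject intraperitoneally and examine the spleen.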